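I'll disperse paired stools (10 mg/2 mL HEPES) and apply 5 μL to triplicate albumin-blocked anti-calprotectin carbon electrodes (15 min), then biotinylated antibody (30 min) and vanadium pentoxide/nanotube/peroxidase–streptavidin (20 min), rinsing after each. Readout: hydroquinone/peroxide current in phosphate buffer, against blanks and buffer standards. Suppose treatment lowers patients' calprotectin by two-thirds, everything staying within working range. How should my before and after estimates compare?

The current comes from label held on the electrode by captured calprotectin, so less calprotectin means less bound label and a smaller current above the blank. The standards convert that current to concentration.

Since the standards are in clean buffer, could the rest of the stool distort the comparison? It would have to add a substantial signal of its own, or change recovery much more in one member of a pair than in the other. At 10 mg in 2 mL, the stool is diluted about 200-fold, and each 5 μL drop carries only 25 μg of it, mostly water. That leaves dilute mucus, bile salts and proteases just 15 minutes to act on an already blocked surface. Soluble electroactive compounds and peroxidase-like material face three rinses before the reading in clean buffer, and neither the detection antibody nor the label is incubated with the stool suspension. Any modest proportional loss of recovery should also be similar within a patient. If both samples read 10% low, for example, their ratio is unchanged. Stool background is therefore very unlikely to hide or mimic a threefold difference.

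The comparison should be made in concentrations, because current need not be proportional to concentration. I'll read each electrode against the standard curve, average the triplicates and multiply by 0.2 mL per mg to express the result per mass of stool, then divide after by before for each patient.

The after-treatment estimates should be about one-third of the before-treatment estimates, within ordinary sampling and electrode scatter.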